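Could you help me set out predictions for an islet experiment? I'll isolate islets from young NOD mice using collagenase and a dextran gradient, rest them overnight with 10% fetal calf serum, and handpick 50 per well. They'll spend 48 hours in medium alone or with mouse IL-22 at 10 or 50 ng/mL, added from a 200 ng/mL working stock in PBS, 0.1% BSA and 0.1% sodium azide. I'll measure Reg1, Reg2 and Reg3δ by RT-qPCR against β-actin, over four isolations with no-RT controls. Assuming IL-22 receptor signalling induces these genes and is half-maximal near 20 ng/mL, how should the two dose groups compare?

On receptor signalling alone, a simple saturation curve puts 10 ng/mL at about 33% of maximum and 50 ng/mL at about 71%, so the higher dose would give roughly twice the increase over baseline.

However, your working stock is so dilute that a lot of its preservative goes into the wells. The 10 ng/mL dose is a 1:20 dilution, giving 0.005% azide, or about 0.8 mM. The 50 ng/mL dose is only 1:4, giving 0.025%, or about 3.8 mM, and it also replaces a quarter of the medium with PBS. Azide inhibits cytochrome c oxidase at these concentrations, and beta cells depend heavily on mitochondrial ATP. Over 48 hours, I would expect metabolic stress at the low dose and severe impairment, probably with substantial cell death, at the high dose.

The medium-only control has no azide, so it cannot separate this from the IL-22 effect. Normalising to β-actin won't rescue the comparison either, because damaged islets change their transcription unevenly and Reg genes can themselves respond to injury.

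As designed, the 50 ng/mL group will probably show poorer islets, less RNA and induction that is no greater, or even lower, than at 10 ng/mL, and neither value will be a clean IL-22 response. Use an azide-free stock at around 10 µg/mL, with equal vehicle in every well. Then the roughly twofold greater increase at 50 ng/mL is a sound prediction.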